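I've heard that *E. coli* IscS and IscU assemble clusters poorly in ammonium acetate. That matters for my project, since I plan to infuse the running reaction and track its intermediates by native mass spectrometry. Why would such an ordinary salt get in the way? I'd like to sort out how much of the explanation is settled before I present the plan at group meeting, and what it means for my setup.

The inhibition itself is established. IscS also loses much of its desulfurase activity in ammonium acetate, which probably contributes. Beyond that, I only have possibilities. Acetate might compete for the cysteine site on IscS, or for ferrous iron. Alternatively, part of the trouble might be shared by ammonium buffers, such as weak buffering or faster cluster loss.

Assembly does proceed in ammonium formate, with less optical cluster signal than a typical Tris/NaCl recipe. I can't pin that shortfall on formate, since the recipes differ in buffer, salt and IscU concentration.

Fortunately, I can choose a buffer without settling the mechanism. What I must avoid is spraying from acetate by default and reading the result as slow protein.

First, I'll make 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl, checking with a meter that each is at pH 8.0.

Second, I'll run anaerobic reactions with identical protein and reagent concentrations, recording absorbance at 456 nm for about 25 minutes. That gives me the net penalty for each volatile buffer, whether it slows formation or hastens decay.

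Third, for infusion I'll begin with the entire working recipe before altering anything: anaerobic 200 mM ammonium formate, pH 8.0, 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT.

Fourth, I'll compare the MS trend with the optical one. I won't quote it as a yield or true rate, because the cluster decays in formate and peak shares need not match solution shares.

At group meeting I'll propose a simple rule. Acetate stays if it equals Tris/NaCl, and formate takes over if it clearly beats acetate. If both fall equally short, I'll react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, accepting that loosely bound iron may be lost.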